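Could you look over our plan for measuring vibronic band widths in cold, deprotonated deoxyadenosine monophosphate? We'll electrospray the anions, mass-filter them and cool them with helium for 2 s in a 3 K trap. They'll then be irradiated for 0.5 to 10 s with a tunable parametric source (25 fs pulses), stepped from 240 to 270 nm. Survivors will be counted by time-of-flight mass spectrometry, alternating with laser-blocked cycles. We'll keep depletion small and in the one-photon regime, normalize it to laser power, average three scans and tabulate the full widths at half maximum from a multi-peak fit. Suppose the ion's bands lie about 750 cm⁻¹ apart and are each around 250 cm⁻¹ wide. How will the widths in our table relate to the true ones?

Your tabulated widths will be roughly two and a half to three times the true ones, and will mostly reflect the laser.

A 25 fs Gaussian pulse has a minimum bandwidth of 0.44 divided by its duration, which is about 18 THz or 590 cm⁻¹ (nearly 4 nm at 255 nm). In the one-photon regime, you record the molecular spectrum convolved with that profile. A 250 cm⁻¹ band will therefore appear about 640 cm⁻¹ wide if it is Gaussian, or about 730 cm⁻¹ if Lorentzian, and wider still if the pulses are not transform-limited. With 750 cm⁻¹ spacing, the bands will merge into shallow ripples, making the fitted widths unstable too.

Cooling, longer irradiation, power normalization and averaging cannot remove this broadening. Deconvolution would be fragile, because a 10% error in the laser width would shift the recovered value by roughly half or more.

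Use a nanosecond or picosecond source with a bandwidth of a few tens of cm⁻¹ or less. With the present laser, report the widths only as instrument-limited upper bounds.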